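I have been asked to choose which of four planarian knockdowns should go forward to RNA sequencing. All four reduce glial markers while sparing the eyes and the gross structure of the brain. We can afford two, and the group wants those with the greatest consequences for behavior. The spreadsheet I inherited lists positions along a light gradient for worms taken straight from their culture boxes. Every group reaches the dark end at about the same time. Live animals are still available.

These positions come from rested nervous systems doing a few minutes of work. Under those conditions, a worm with few glia can nearly keep up with a control. After prolonged stimulation, it may arrive late or never, while the control carries on normally. Ranking from this spreadsheet could mean spending our budget on noise. I need to know how each group changes after a sustained load.

I will start by piloting the challenge on spare controls, easing it if their phototaxis suffers. Then I will record a baseline for every group, starting worms midway along the gradient with outside light blocked and scoring them every minute for five minutes.

The essential step comes next. All groups get 20 continuous minutes of orbital shaking at 50 to 100 rpm, directly under an LED lamp 25 to 30 centimeters away. I will match dishes and volumes of planarian water and make sure that nothing warms up. Then I will rerun the assay at once. Since recovery time is unknown, I will skip dark acclimation and stagger batches so that every transfer is equally quick. Worms that never arrive stay in the data.

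I will test each group's mean position against the midpoint with one-sample t-tests, dropping time zero and applying Bonferroni correction. The ranking itself needs direct comparisons with controls. With darker positions scored higher, I will estimate (knockdown after − knockdown before) − (control after − control before) in a model that accounts for batches and repeated measurements. The two most convincingly negative estimates identify my candidates.

Before committing, I will retest unstimulated worms for repetition effects, examine speed and heading to distinguish poor movement from poor orientation, and confirm glial loss, since partial depletion might weaken the effect. The approach has little replication behind it, so I will check the ranking in a fresh batch. Even then, these genes could be affecting behavior through other tissues.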